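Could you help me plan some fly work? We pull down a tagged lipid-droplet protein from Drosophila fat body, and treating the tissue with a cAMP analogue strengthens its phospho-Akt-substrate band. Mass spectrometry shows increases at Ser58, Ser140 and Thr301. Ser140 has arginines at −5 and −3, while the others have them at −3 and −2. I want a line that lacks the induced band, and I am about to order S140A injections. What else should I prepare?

Order the triple mutant too, because S140A will probably keep the band. Ser58 and Thr301 are PKA-type sites, which your antibody can see despite their missing −5 arginine.

Compare wild type, the three singles and the triple in treated and untreated tissue, adding doubles if you want the fewest changes. Correct each band for recovered protein, subtract the untreated value, and express the increase relative to wild type. Choose a line whose induction falls to background and whose protein still works. The sequence cannot tell you how much signal S140A alone will remove.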